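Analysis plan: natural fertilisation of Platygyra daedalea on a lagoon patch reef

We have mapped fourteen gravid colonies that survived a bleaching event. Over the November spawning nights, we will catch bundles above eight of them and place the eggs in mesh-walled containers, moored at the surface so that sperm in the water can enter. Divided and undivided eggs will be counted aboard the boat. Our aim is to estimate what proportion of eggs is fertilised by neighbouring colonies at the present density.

The estimate will depend on larval parentage. Eggs caught in bundles are exposed to their parent's sperm, and a few percent fertilisation can be wholly selfed even when sealed controls read zero. Subtracting controls could therefore credit neighbours with fertilisation to which they contributed nothing.

1. We will keep eggs separate by colony, biopsy all fourteen adults, and log spawning nights and times to identify plausible mates.

2. Every container will have a sealed control from the same colony. Washed, sperm-free eggs will test for parthenogenesis.

3. We will record fertilisation and cleavage stage in all vessels at about three and six hours, since the barrier to selfing may weaken as gametes age. First cleavage takes one to two hours, so two-cell embryos at six hours imply fertilisation at four to five. If outside sperm were excluded by then, this suggests selfing.

4. Embryos will be isolated by the four-cell stage, before they fragment easily, and reared for about 36 hours. Larvae and adults will be genotyped at several hundred filtered SNPs.

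5. We will assign paternity with selfing allowed and the mother among the candidate fathers, allowing for genotyping error and unsampled fathers. CERVUS and COLONY will be compared and validated on known crosses.

6. Larvae called selfed must carry only maternal alleles and retain about half their mother's heterozygous loci. Retaining nearly all indicates a mitotic clone, and non-maternal alleles indicate outcrossing. Sperm-triggered meiotic parthenogenesis will remain hard to exclude.

7. Outcrossed fertilisation will equal total fertilisation times the outcrossed fraction of genotyped larvae. If none of n is outcrossed, that fraction's 95% upper limit is roughly 3/n, which is optimistic with few mothers. Without genotypes, we will present the total as an upper bound that could all be selfing.

Evidence for delayed selfing is sparse, and selfing need not dominate here. Our repeat counts and genotypes will check both points.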